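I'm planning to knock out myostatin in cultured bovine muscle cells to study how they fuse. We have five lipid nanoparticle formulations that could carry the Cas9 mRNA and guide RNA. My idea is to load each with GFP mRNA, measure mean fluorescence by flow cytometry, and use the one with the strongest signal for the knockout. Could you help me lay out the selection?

Let the flow run confirm delivery, and inspect those cultures for toxicity, but make the selection by sequencing myostatin. In cultured human stem-cell-derived neurons, a particle that gives several times more GFP signal than another can give under half the editing. Whether bovine muscle cells behave this way is an open question, so check before you discard anything.

Package Cas9 mRNA and one chemically modified myostatin guide in all five formulations, including the faint ones. Treat replicate wells with equal total RNA, harvest them together, sequence the target, and record survival.

For reference, workable neuron conditions are equal masses of mRNA and guide, 125 ng total RNA per 20,000 cells in 100 µL, three wells each, and a reading at two weeks. That wait reflects how slowly neurons accumulate edits, so don't assume the dose or schedule suits your cultures.

Take the formulation that edits best with acceptable survival, wherever it stood on the cytometer. Order it in quantity once it has held its lead with fresh particles and another batch of muscle cells.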